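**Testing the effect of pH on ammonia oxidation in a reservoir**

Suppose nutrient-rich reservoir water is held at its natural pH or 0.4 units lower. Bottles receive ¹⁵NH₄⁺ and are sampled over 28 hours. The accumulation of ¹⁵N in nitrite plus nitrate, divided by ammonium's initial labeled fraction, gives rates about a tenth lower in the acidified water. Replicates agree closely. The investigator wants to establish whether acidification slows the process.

These data cannot yet decide the question. Ammonium's ¹⁵N fraction, F, falls as the community consumes tracer and regenerates unlabeled ammonium, so that:

Apparent rate ≈ true rate × (time-averaged F / initial F).

Faster turnover in acidified water would therefore resemble inhibition. Every replicate carries the same error, and linearity is a weak safeguard: an exponential halving of F lowers the estimate by nearly 30% while leaving r² near 0.99. A sound comparison proceeds as follows.

1. At each pH, prepare one set of bottles with ¹⁵NH₄⁺ and unlabeled nitrite, and another with ¹⁵NO₂⁻ and unlabeled ammonium. Match the additions, for example at 1 µM each.
2. Determine concentrations and ¹⁵N fractions of nitrite and nitrate at zero and about three later times. Destroy nitrite with sulfamic acid before nitrate analysis.
3. Where possible, follow F too, and recalculate the ammonium-based rates using its time average.
4. Obtain rates from the nitrite-labeled set, which does not depend on F. If f is nitrite's mean ¹⁵N fraction during an interval Δt, nitrite oxidation is N = Δ[¹⁵NO₃⁻]/(f × Δt), and ammonia oxidation is Δ[¹⁴NO₂⁻]/Δt + (1 − f) × N.
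5. Verify that nitrate gains the ¹⁵N that nitrite loses, because the equations allow no other nitrite sources or sinks. If ammonium is subsaturating or differs between treatments, also compare first-order constants (rate divided by ammonium concentration).
6. Calculate the pH effect by each method. Accept a modest decrease only if it persists after correction or in the nitrite-labeled set. A gap between methods that changes with pH indicates treatment-dependent bias.

Evidence on the usual size of this bias is thin, so measure it in the water concerned. The nitrite approach may be too insensitive where oxidation is very slow relative to the nitrite pool. With neither check available, report apparent rates and explain that changed oxidation and changed dilution cannot be separated.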